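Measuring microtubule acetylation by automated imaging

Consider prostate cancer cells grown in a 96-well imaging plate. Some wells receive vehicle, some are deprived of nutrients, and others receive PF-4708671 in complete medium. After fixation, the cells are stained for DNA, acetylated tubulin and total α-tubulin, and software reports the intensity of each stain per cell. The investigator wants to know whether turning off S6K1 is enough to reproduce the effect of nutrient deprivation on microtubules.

Expect the drug wells to lose acetylation while the starved wells gain it. Both treatments silence S6K1, but they leave the protein in different states. Starvation suppresses mTORC1 and lowers phosphorylation at Thr389. PF-4708671 raises phosphorylation there, a state reported to favor the nucleus. In the working model, dephosphorylated S6K1 in the cytoplasm supports acetylation, so the drug drains the relevant pool and resembles loss of the protein. It cannot stand in for starvation, whichever instrument records the signal.

1. Tabulate how each treatment affects the amount, activity, phosphorylation and location of S6K1. Treat two conditions as equivalent only if all four agree.
2. Lay out a dose series at about three hours and a time course at about 10 µM. Include matched vehicle wells and keep starvation as a separate condition.
3. Subtract background and divide acetylated by total tubulin intensity in each cell. Summarize by well, then divide by the vehicle value to obtain fold change. Repeat on independent plates.
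4. Blot parallel cultures for phospho-Thr389, phospho-S6, acetylated tubulin and their respective total proteins. Use phospho-S6 to judge inhibition, since a stronger Thr389 band is expected when the drug works.
5. Check the patterns. The drug should raise phospho-Thr389 while lowering phospho-S6 and acetylation. Starvation should lower both phosphorylation signals and raise acetylation.
6. Compare with S6K1 depletion and re-expression, remembering that S6K2 can compensate.

The drug's effect on acetylation rests on blots from a single cell line, so establish its size in your own plates. Relocation and independence from catalysis remain inferences, and dimmer staining could also reflect a need for kinase activity or an off-target action. To distinguish these, treat S6K1-deficient cells, measure nuclear and cytoplasmic S6K1, and compare rescue by kinase-dead, non-phosphorylatable and phosphomimetic variants.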